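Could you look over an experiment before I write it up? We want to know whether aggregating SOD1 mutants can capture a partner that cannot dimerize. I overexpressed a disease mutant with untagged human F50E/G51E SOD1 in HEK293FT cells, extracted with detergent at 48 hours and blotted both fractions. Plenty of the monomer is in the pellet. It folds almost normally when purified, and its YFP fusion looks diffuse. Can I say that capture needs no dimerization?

None of your lanes contains the untagged monomer alone. After 48 hours of overexpression in these cells, F50E/G51E becomes about as insoluble as the ALS mutant A4V without any help, so you would expect that band even with no capture. The diffuse fusion is false comfort, because it is a different construct and protein can pellet without forming visible inclusions.

Repeat the transfection with monomer alone, matching expression level, harvest time and detergent. Include wild-type and A4V standards, and divide pellet signal by supernatant signal for each. Appearance in the pellet is a usable readout only if the monomer's own ratio is near wild type.

Expect it to be high. In that case, compare ratios with and without the mutant at 24 and 48 hours. Do not subtract a fixed background, since co-expression can change the solubility of both proteins.

To claim association, also look for fluorescent monomer retained in mutant inclusions after 30 minutes in 0.1% saponin before fixation. Express each fusion alone too, and require the result to survive swapping tags.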